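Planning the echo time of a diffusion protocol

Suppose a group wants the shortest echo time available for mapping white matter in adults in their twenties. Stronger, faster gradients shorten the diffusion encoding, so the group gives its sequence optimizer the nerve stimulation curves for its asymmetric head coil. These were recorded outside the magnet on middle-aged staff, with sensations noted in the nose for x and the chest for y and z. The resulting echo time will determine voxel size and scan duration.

The telling detail is the nose. The x (left-right) axis stimulates the face, and its threshold climbs especially steeply with age and footward displacement, on the order of 20 mT/m per centimeter. Older staff positioned without images may therefore make an intolerable waveform look acceptable. The scanner threshold could be lower by a third or more, even if y and z roughly hold up. These sizes derive from a single coil and need local confirmation.

Before optimizing, measure x in the scanner on 20–30 young adults. Insert each as deeply as the protocol will, in its RF coil, and image the glabella's offset from isocenter. Find first sensation at several rise times, there and 2 and 4 cm footward. Keeping nonresponders, fit

logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ,

where P is sensation probability, τ and G are zero-to-peak rise time and amplitude, and φₖ are mean-centered age and offset. The median is G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2.

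Evaluate it for the intended ages and deepest position. Constrain the optimizer below that curve, since half of participants feel G50, and only then fix echo time and voxel size.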